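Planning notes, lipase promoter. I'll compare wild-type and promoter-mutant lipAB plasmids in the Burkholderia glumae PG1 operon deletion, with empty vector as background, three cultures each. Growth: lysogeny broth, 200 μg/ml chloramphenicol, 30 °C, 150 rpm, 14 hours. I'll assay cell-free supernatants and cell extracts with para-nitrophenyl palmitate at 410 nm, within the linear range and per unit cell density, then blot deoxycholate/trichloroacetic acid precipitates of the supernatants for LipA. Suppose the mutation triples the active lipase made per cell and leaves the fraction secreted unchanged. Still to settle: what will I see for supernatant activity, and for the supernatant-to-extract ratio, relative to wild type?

Let's start with what the palmitate assay was built for: soluble microbial lipase acting on emulsified substrate. It assumes that the enzyme is free to reach that substrate, that the sample leaves the emulsion much the same, and that little else releases nitrophenol. We have a secreted bacterial lipase in its own host, with its foldase LipB encoded alongside it, so we are close to the intended material.

The supernatant could depart from that if lipid or surfactant competed with the substrate or changed the interface. That would matter in an oil-fed culture, but we are using plain broth, and both strains share the same host and medium. To distort our fold change, interference would have to differ substantially between them, which a lipase promoter mutation is unlikely to achieve. Working in the linear range protects us further.

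The extract is less ideal, because it contains membranes and other esterases. If host activity equalled the wild-type lipase signal, a true tripling would read as a doubling, and we might wrongly infer better secretion. However, the long acyl chain discriminates against most ordinary esterases, and our empty vector measures what remains. Membranes might also lower the apparent lipase activity, but a similar proportional loss in both extracts cancels. We might wonder about saturating folding or export, but our premise already fixes both active enzyme and the fraction secreted.

So we should see about three times the wild-type supernatant activity per unit cell density, with an unchanged supernatant-to-extract ratio, because extract activity also triples. We subtract the matching empty-vector value from each fraction before taking ratios. With loading matched to cell density, the blot should show a correspondingly stronger LipA band, though only semiquantitatively.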